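Seven insulin-producing neurons sit in each half of a larval fly's brain, regulating growth. They are also targeted by VGAT-Gal4, a driver used to manipulate GABA-releasing neurons, so a change in body size may be blamed on the wrong class. Whatever unnoticed cells contribute gets attributed to the population on the label.

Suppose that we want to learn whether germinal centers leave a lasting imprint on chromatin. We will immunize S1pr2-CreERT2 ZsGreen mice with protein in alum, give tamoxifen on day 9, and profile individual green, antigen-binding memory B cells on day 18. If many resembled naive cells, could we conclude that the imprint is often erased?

That inference requires every cell selected by one driver to share one history. Just as the fly driver includes insulin-producing neurons, this one can include activated B cells that become memory outside germinal centers. A cell that seemed to have lost the imprint might never have received it, and erasure would be overestimated.

Such cells may constitute half of S1pr2-labeled memory, whether tamoxifen is given on day 9 or considerably later. Antigen selection can enrich them further, and substituting an isotype gate would remove true unswitched descendants. Since laboratories have obtained differing results, establish the mixture in these mice before interpreting it.

Drop the antigen gate and introduce Vav-tTA and Col1a1-tetO-H2B-mCherry. Six days of doxycycline from day 6 stops mCherry synthesis, so cells that divide at least four times become dim. Set the boundary using each mouse's follicular and germinal center cells, and profile bright and dim memory separately. Look for erasure only in the dim fraction, and, because division is just a proxy, seek somatic mutations as supporting evidence of origin.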